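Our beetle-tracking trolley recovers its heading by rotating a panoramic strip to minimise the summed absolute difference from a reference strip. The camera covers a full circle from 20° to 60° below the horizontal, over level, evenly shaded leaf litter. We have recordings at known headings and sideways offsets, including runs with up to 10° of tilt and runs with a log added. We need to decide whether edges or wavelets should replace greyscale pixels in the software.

The usual approach compares each encoding with raw greyscale, which is unfair when bright sky is in view. Sky-to-vegetation contrast then tends to swamp the pixel match, while edges and wavelets discard uniform sky automatically, so the baseline needs its sky set to zero. Our strip stays at least 10° below the horizon even at full tilt. It contains no sky, and the usual comparison stands.

1. Use raw greyscale as the baseline, without a mask. A brightness threshold here would only delete pale leaves.
2. Run pixels, Canny edges and first-level Haar detail magnitudes at 0.5, 1, 2 and 4°/px, because resolution can change the winner.
3. Record the offset at which 10% of locations have heading errors above 22.5°, since this shows how far the trolley can stray. Try other cutoffs to check that the order holds.
4. Score the tilted and log runs separately, because encodings differ in what disturbs them.
5. Credit any encoding that reliably beats raw greyscale, as sky removal cannot explain its gain.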